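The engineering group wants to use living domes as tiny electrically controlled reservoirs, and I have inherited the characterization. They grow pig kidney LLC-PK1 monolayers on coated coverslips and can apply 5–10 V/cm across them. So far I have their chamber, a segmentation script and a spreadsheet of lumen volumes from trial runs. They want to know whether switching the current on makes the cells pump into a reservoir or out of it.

What else could change those volumes? The field can set the whole sheet migrating, and a dome in a traveling sheet may drain, probably because its rim gives way. I could mistake a broken reservoir for an outward pump, very reproducibly. My actual expectation is filling, since stalled kidney domes swell just as oppositely polarized cysts do. That rests on one cell line, though, so I must check it in ours.

First I need a motionless sheet. I'll try graded doses of the PI3K inhibitor LY294002 on flat cultures at 7.5 V/cm and pick the one nearest zero drift along the field. I'll center the range on 25 µM, remembering that 50 µM can drive cells backward. Blebbistatin would slacken the very wall I'm measuring, so that's out.

Any silicone stencils must come off, or they may absorb my dose. The cells get an hour in drug, then an identical concentration in the perfusion line. I need stimulated and sham coverslips, both with and without it. Each run will have one baseline hour, four exposure hours and three recovery hours. I'll capture 1 µm slices every ten minutes, including the nearby sheet, and calculate volume over baseline volume.

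The crucial decision is which domes count. A treated coverslip can still have moving patches, so each dome needs its own local speed. Sham motion will set my threshold while the volumes stay hidden, and every condition gets that threshold. Domes above it go in a separate table.

Then I'll compare the quiet, stimulated domes with treated shams and see whether volume loss turns to gain as speed declines. Bumetanide or ouabain should blunt any ion-driven filling. If quiet domes empty, I have to exclude leaks and overlooked movement before believing in outward pumping.

The engineers will get a direction from this. I can't promise a flow specification, because the inhibitor could change pumping too.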